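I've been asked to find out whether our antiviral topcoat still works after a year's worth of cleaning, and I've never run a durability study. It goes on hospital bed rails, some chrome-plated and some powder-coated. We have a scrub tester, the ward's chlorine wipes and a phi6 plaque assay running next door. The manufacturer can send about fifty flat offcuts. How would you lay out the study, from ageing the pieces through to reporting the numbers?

I'd compare coated and uncoated pieces after identical wiping, keeping the two finishes separate.

1. Get the ward's cleaning frequency. Once daily at two passes means 730 passes a year.
2. Request 50 mm squares. Two finishes, coated and uncoated, at zero, half and full ageing in triplicate use 36. Keep the rest for a pilot and repeats.
3. Pilot first, confirming that fresh coating works and controls retain enough phi6 to show a 3 log reduction. Include three empty plastic dishes, since some bare metals inactivate virus and mask a working coating. Chrome may be fine, but if it loses much more than plastic, try shorter contact or a drying test, and report both controls.
4. Mount the ward's wipes on the scrub tester at a recorded hand pressure, roughly 0.5 to 1 kg load. Replace wipes frequently and allow wet contact and drying between cleans, since continuous scrubbing understates chemical exposure.
5. Rinse and dry every piece, because residual chlorine mimics activity. Photograph any wear.
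6. Adapting ISO 21702, apply about 10⁷ PFU under a 40 mm film, keep humid for the claimed contact time, and recover into a validated neutraliser containing thiosulfate. Include immediate recoveries on spares, and spread replicates across three days.
7. Report mean log PFU on matched aged controls minus that on coated pieces, with confidence intervals and detection limits. Give complete kills as "at least" values.

Agree the pass mark beforehand, and describe the result as simulated cleaning tested against an enveloped surrogate. If pieces run short, drop the halfway point before cutting replicates.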